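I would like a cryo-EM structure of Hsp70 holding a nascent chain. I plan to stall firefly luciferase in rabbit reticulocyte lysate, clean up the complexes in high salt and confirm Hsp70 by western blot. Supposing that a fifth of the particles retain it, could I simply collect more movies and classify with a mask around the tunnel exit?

Find the Hsp70 first, or you risk masking the wrong place. Human luciferase complexes retain about that much after high salt, regardless of length, but it crosslinks to eL24, far from the exit. Departure of the 40S possibly unmasks that site.

For your rabbit material, compare Hsp70 per 60S on short chains, long chains and identically washed chain-free subunits. Check for 40S loss and map the crosslinks. Equal occupancy with purely ribosomal contacts suggests background. Book the long collection only once a construct shows length-dependent recruitment and Hsp70 links to luciferase.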